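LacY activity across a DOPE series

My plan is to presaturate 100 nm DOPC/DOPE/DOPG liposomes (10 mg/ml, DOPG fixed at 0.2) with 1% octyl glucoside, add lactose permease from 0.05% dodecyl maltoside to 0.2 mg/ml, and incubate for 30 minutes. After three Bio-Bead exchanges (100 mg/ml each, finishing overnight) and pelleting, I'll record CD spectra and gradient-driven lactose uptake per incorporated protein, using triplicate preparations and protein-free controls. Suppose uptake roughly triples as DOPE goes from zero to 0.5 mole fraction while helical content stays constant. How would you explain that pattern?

Uptake is expressed per incorporated protein, so better insertion yield doesn't explain the rise, and fixed DOPG keeps the surface charge about constant. Could residual detergent make some vesicles lose their gradient faster? Three Bio-Bead exchanges provide roughly 30 mg of beads per mg of octyl glucoside, a comfortable excess, and every composition gets the same treatment, so this is an unlikely source of a threefold trend.

Constant CD argues against gross unfolding without DOPE, but helices can repack or change orientation with little change in the spectrum. Replacing DOPC with DOPE supplies a small, hydrogen-bonding headgroup and increases lateral pressure among the acyl chains. Both can affect helix packing, proton coupling and the switch between inward-facing and outward-facing states.

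The best explanation is that DOPE provides a bilayer in which already helical LacY transports about three times as effectively. It acts on the protein's arrangement and dynamics, giving faster coupled turnover, a larger share of transport-competent molecules, or both.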